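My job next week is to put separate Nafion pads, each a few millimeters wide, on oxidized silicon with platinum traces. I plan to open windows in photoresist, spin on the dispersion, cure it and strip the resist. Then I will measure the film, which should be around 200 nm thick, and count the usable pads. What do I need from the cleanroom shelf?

My instinct is 1–2 µm resist, since that already exceeds the film. But Nafion patterns and lifts off better with very thick resist, at least anecdotally, so I want 15–20 µm of AZ 4620. I'll look for intact resist after coating and whole pads with clean gaps after stripping. If adopting it meant lengthy development or losing resolution I need, I'd first compare about 2, 7 and 15–20 µm on scraps, going thinner if that did equally well. My pads are large and we already run AZ 4620, so I'll go thick.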